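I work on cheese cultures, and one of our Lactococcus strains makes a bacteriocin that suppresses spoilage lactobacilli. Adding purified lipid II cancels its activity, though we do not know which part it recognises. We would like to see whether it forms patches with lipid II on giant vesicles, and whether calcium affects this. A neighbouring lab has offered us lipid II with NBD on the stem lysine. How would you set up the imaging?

Ask whether your neighbours can supply tail-labelled lipid II as well, and make that your main probe. Your bacteriocin may recognise the pentapeptide, in which case a lysine dye could suppress patches under every calcium condition.

To make it, convert phosphorylated omega-azido undecaprenol to lipid II using MraY, MurG and the two UDP-linked precursors. Attach NBD-alkyne by copper-catalysed click chemistry and purify on DEAE cellulose.

Electroform vesicles with about 0.4 mol% probe in 300 mM sucrose, using both DOPC and 1:1 DOPC/DOPG. Transfer them into bacteriocin in 300 mM glucose on BSA-coated slides, with and without 1 mM calcium. Image at 488 nm against untreated controls, and rely on the anionic mixture when thinking about bacteria.

Then verify assembly without dye by atomic force microscopy, comparing supported bilayers containing 1 mol% native lipid II with bilayers containing none. It is not known how widely lysine labels interfere, and a tail label could hinder a tail-binding ligand. Run the offered probe alongside, and trust a negative only when the native lipid agrees.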